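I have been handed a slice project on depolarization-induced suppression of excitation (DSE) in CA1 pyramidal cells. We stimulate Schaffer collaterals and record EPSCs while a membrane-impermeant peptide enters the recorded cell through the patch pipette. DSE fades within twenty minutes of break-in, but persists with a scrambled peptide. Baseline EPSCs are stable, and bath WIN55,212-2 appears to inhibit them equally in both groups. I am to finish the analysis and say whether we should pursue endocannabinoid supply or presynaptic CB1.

My first question is how much I can trust the normal WIN response. When a treatment can reach presynaptic terminals, a high-efficacy agonist may conceal impaired CB1, probably because it needs only a fraction of the receptors. In that situation I would want 2-AG and THC curves before calling the receptor intact. Labs differ on how much concealment occurs, so anyone with such a treatment should check it in their own preparation.

Our peptide, however, is confined to the postsynaptic cell. The receptors sit on axons from CA3 neurons, which it never enters. The terminals are untreated in both groups, so I have no reason to suspect a hidden receptor loss. WIN can serve as the routine control, and I will do the ordinary analysis.

1. I will apply the same access resistance and baseline stability criteria to both groups, since a deteriorating recording can lose DSE by itself.
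2. I will calculate DSE as 100 × (1 − EPSC after depolarization/baseline EPSC), using the same measurement window for every cell.
3. I will compare the change from early to late DSE between active and scrambled peptide, at matched times after break-in. That accounts for rundown caused by dialysis.
4. I will calculate WIN inhibition as 100 × (1 − drug amplitude/baseline amplitude), after confirming that concentration, exposure time and stimulation rate were matched.
5. I will report both group differences with confidence intervals, accounting for cells that came from the same animal.

If the numbers bear out the loss of DSE with similar WIN inhibition, I will conclude that the peptide interferes with endocannabinoid supply from the recorded cell. That could involve calcium entry, synthesis or release, which these recordings do not separate. Our next experiments belong on those postsynaptic steps, and this decision needs no additional agonists.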